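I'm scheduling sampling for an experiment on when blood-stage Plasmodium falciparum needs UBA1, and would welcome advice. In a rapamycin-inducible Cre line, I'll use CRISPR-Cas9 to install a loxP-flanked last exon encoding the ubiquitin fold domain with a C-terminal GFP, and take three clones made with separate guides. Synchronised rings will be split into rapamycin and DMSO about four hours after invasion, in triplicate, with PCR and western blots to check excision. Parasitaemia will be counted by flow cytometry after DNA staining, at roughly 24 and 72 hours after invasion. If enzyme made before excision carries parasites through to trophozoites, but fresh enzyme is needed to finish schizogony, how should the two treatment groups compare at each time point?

Let's follow the enzyme first. The ubiquitin fold domain recruits E2 enzymes, so an attached GFP could hinder it. But a severe defect in an essential enzyme would stop us recovering healthy clones, and a mild one is shared by both treatment groups. Comparing growth with the parental line will size that up, and it is unlikely to alter our comparison.

We add rapamycin at four hours, and excision proceeds over roughly the next day. That removes the exon but leaves existing protein behind, which we are supposing carries parasites through to trophozoites. At 24 hours, PCR can therefore show excision while the blot still shows UBA1. Nothing has reinvaded, so each original infected cell still counts once.

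Around 48 hours, controls rupture and their merozoites enter new cells. Excised parasites stall in schizogony, and where do they go? Those remaining inside red cells still stain for DNA and count as infected, while those that disintegrate drop out. Any that escape excision multiply normally, but roughly 5% escaping would give only about 5% of the control's new infections.

So we expect equal parasitaemia at 24 hours. At 72 hours, DMSO cultures should have risen severalfold, while rapamycin cultures stay near or below their starting level, with few new parasites. Our two time points will capture that difference. Adding smears and a blot at about 44 to 48 hours will confirm enzyme loss and place the block in schizogony, since counts alone would look similar if egress failed.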